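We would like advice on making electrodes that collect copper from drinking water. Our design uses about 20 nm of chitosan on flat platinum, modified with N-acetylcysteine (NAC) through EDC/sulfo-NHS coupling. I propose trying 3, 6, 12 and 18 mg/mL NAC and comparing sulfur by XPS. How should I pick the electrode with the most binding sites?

XPS sulfur comes from grafted NAC, leftover reagents and any thiol attached to the metal. On gold, too much NAC thins ultrathin chitosan while raising sulfur, probably through partial coating loss. Test whether platinum shares this problem. Track each bath's pH and measure thickness against buffer-only and EDC/sulfo-NHS-only electrodes, even where sulfur barely changes. Set aside any coating that is thinner than the buffer control, shows metal-bound sulfur or gives markedly more platinum signal. From those left, take the one with the most free thiol into your copper tests.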